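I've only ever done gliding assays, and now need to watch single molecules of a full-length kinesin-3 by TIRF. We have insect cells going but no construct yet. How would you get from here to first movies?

I'd make two constructs in parallel: the full-length motor with a C-terminal HaloTag and Twin-Strep tag, and an active truncated dimer, such as KIF1A(1-393) with a leucine zipper. Full-length kinesin-3s are usually autoinhibited, so you need that control to interpret an empty movie. Allow six to eight weeks.

Express by baculovirus in 250 to 500 mL of Sf9 cells, harvesting at 60 to 72 hours. Purify cold on Strep-Tactin with 0.1 mM MgATP, label with a twofold excess of JF646 Halo ligand, gel filter, and snap-freeze small aliquots in 10% glycerol.

Attach dimly labeled, biotinylated taxol microtubules to biotin-PEG coverslips through streptavidin. Passivation matters much more than in gliding. Image in BRB80 with 2 mM MgATP, 10 µM taxol, 0.5 mg/mL casein, an oxygen scavenger and Trolox. Start at 10 frames per second, with 0.1 nM control or 1 to 10 nM full-length motor, adjusting until spots are well separated.

If only the control runs, try a lower ionic strength buffer such as BRB12, then an activating mutation or cargo adaptor. If neither runs, your gliding assay will tell you whether the protein is active. While the virus amplifies, practice with any labeled kinesin you can borrow.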